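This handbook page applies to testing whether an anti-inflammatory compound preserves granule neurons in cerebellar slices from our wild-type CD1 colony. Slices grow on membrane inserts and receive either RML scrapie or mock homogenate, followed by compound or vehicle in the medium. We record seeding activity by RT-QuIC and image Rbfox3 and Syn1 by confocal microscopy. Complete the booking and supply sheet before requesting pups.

1. Reserve at least 24 weeks. Good cultures survive that long, and degeneration takes about as long as in the mouse. Doubling the six weeks used for overexpressing slices stops two to three months early.
2. Allow 72 mL of dosed medium per insert, plus overage, for three 1 mL changes weekly. Start a backup batch, because weak cultures can die midway.
3. Harvest every 28 days, saving most slices for day 140 and the primary comparison on day 168. Prions plateau around week 11, but loss becomes detectable about nine weeks later.
4. Continue if groups overlap on days 84–112, since that is expected. Do not wait for gliosis as a cue, because it may come late or not at all.
5. Average Rbfox3 and Syn1 stained areas over three granule layer fields per slice. Judge protection only if infected vehicle slices fall below age-matched mocks, because otherwise there was nothing to rescue.
6. Shorten the schedule only if your own pilot shows earlier loss. The timing evidence is sparse, and subtle damage could start sooner.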